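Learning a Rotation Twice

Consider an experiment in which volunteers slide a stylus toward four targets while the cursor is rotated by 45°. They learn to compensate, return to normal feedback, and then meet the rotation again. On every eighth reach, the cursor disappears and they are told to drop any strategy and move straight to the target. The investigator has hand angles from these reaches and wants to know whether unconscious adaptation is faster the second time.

Such probes can retain some deliberate aiming. Because people recall their strategy quickly, early relearning involves much more aiming, so probes can suggest implicit savings even when adaptation is unchanged or reduced.

Instead, collect an aim report before every reach in both exposures and subtract it from hand angle. Alternatively, clamp the cursor to a fixed path that participants knowingly ignore. End each exposure with about ten no-feedback cycles aimed straight at the target. Washout feedback itself suppresses later adaptation, so judge smaller relearning against a first-exposure control given equal practice with normal feedback.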